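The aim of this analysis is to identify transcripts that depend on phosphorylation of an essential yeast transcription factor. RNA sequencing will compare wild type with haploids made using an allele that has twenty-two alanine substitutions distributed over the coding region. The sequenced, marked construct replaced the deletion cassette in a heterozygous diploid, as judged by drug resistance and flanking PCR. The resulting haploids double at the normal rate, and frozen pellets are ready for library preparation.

Library preparation will wait until the entire gene has been sequenced from genomic DNA of each haploid, with several independent transformants represented. Drug resistance and flanking PCR establish only the marker's position. Recombination or repair using the diploid's wild-type copy can remove substitutions, so an unchanged transcriptome could simply reflect an incomplete mutant. The frequency of such loss is uncertain.

A strain will enter the main comparison only if all twenty-two substitutions are present without mixed peaks. Partial alleles will be analyzed under their actual genotypes, with reverted sites reported as untested. Tetrads will be checked for four viable spores and 2:2 marker segregation. If marked spores die, the parent's integrated allele will be sequenced.

If reversion recurs, the complete allele will be expressed from its native promoter on a centromeric plasmid. Haploids carrying the deletion and plasmid will be recovered by sporulation and sequenced again. Their reference will be the wild-type gene on the same vector, because copy number varies. Expression results will be attributed only to confirmed substitutions under the conditions sampled.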